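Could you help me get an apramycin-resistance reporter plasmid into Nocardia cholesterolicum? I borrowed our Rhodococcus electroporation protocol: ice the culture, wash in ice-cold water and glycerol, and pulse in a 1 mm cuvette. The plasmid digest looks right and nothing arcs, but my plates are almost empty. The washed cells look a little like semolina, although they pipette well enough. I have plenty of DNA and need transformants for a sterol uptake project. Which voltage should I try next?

Change the wash temperature first. That semolina texture suggests clumping, which ice-cold washing can provoke in this species even if a relative tolerates it. Clumps probably keep DNA from the cells and make the pulse uneven, so a different voltage may achieve little. Room-temperature washes can give a smoother suspension and many more transformants.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Without icing the flask, spin at 2,400 × g for 10 minutes at 15 °C.
3. Wash three times with deionized water and once with 10% glycerol, all at room temperature, using the same speed and time. Try 50 mL per wash, although no volume is established. Check for persistent clumps each time.
4. Resuspend in 0.75 mL of 10% glycerol, and only now move to ice. Use the cells immediately, since freezing is unvalidated.
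5. Pulse 40 µL with 5–6 µg of plasmid in your 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω.
6. Recover in 400 µL of brain heart infusion for two hours at 30 °C. Plate on 50 µg/mL apramycin and allow three to five days.
7. Check that a no-DNA control stays blank and confirm colonies by PCR. Retest negatives, because colony PCR can miss true transformants.

Expect modest yields. These settings are workable rather than optimized, and the evidence is limited to one strain, with clumping unproven as the cause. To check, split a culture between cold and room-temperature washes, match final densities, and chill both equally before pulsing. Compare them by microscopy and by efficiency, calculated as colonies ÷ (µg DNA × fraction plated), then repeat with independent cultures.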